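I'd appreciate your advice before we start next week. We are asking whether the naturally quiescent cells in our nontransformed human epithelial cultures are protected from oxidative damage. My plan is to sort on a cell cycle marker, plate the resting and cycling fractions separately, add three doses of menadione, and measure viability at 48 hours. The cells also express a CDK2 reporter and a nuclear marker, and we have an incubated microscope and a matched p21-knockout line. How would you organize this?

I would replace the endpoint assay with continuous imaging. Oxidative stress can drive much of your cycling fraction into quiescence, and if those cells are then protected, the two plates could end up looking alike even when protection is strong.

First, film for 16–24 hours before menadione and 48 hours after it, measuring the cytoplasmic-to-nuclear reporter ratio every 12 minutes in all descendants.

Second, and most importantly, use the complete traces to separate lineages that are quiescent at dosing, those that convert afterward, and those that remain active. Conversion includes both producing CDK2-low daughters and losing activity without mitosis. Disregard drops immediately before death.

Third, show each class's frequency and Kaplan–Meier curve at every dose, beside your planned comparison. Cells killed early never get to convert, so repeat the analysis from a fixed time after most conversions, using only cells alive then.

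Last, run wild type and knockout with menadione and vehicle. The knockout lacks spontaneous quiescence, so excess death under stress would support protection, though other p21 functions could contribute. Two days of imaging will not tell you whether survivors regrow.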